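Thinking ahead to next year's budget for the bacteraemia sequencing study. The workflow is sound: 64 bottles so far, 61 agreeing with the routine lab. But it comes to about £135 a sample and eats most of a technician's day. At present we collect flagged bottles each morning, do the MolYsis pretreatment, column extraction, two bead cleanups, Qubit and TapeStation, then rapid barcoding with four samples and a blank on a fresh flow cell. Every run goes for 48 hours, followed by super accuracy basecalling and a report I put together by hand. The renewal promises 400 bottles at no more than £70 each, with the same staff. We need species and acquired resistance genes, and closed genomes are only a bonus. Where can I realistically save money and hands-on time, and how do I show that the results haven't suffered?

Your biggest saving is putting more samples on each flow cell. At roughly £400 to £500 a cell, four samples would account for most of your £135. Twelve plus a blank brings that to about £35 to £40 each, so £70 is plausible, though tight. Assuming results aren't guiding treatment, freeze pellets or extracts and run batches every week or two. If turnaround matters, run smaller batches, stop early, then wash and reuse the cell with different barcodes, allowing for declining pores.

First, find out how much data you need by subsampling your existing 64 datasets to 10, 20, 30 and 50-fold coverage, and by elapsed run time. I'd expect species to need very little and acquired genes to level off around 20 to 30-fold. That is about 150 Mb of bacterial sequence for a 5 Mb genome, so 16 to 24 samples per cell may be feasible if yields allow. Compare high accuracy basecalling too, although it saves only computing time and may affect allele calls.

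At the bench, test dropping MolYsis altogether. Flagged bottles usually give mostly microbial DNA already, so you can filter human reads computationally. If a third of the bases are human, you need 1.5 times as much sequence, so measure that fraction before going beyond twelve samples. Put 1 to 1.5 mL of broth straight into an inhibitor removal kit such as QIAamp BiOstic Bacteremia, with no preliminary spins or washes. Depletion can also leave impurities, so you may no longer need both cleanups. Do one, with 1.8 volumes of beads, only if A260/230 is below about 2.2 or A260/280 below 1.8.

Drop routine TapeStation, keep Qubit for balancing the pool, and keep the blank. Script the species call, AMRFinderPlus or ResFinder search and report, leaving yourself only the review.

To show that quality holds, process about 30 to 40 bottles both ways on separate flow cells, including Gram-positives, Gram-negatives, mixed cultures and important resistance genes. Set acceptance criteria beforehand for species agreement, gene recovery, blank contamination and repeat rate, and resolve discrepancies by sequencing the isolate. Report confidence intervals, as your current 61 of 64 is compatible with roughly 87 to 99% agreement, and keep comparing all 400 with the routine lab.

Record hands-on time during that comparison, and budget for about 10% repeats. Reserve a spare pellet from every bottle so that failures can go through the original method.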